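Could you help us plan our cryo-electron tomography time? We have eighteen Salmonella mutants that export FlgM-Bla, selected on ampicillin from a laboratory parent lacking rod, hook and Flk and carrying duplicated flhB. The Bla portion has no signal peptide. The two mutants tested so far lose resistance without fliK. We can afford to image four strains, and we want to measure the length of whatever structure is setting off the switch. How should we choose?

Hold the booking until you have sorted the strains, because there may be no structure to measure.

First, delete fliP in all eighteen and retest on ampicillin. Drop any that stay resistant, and check them for secY mutations or deletions fusing the flgA signal peptide to the reporter. Duplicating flhB enriches secY (prl) alleles, which export signal-less proteins through Sec. You could lose about half your candidates, although that estimate is loosely supported.

Next, sequence fliQ, fliP and fliR in the remainder, beginning with your two FliK-dependent strains. A partly defective pore lets FliK flip the switch without a rod or hook, probably by slowing its passage, though this has not been measured directly. Your fliK result therefore says nothing about length.

Confirm pore candidates by separately deleting fliK and restoring flk, either of which should block late export. Measure ampicillin MICs with FlgE-Bla and FliK-Bla in rodless derivatives. Lower values support a pore defect, but normal ones do not exclude it.

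Consider imaging only flagellum-dependent strains that remain unexplained after mapping, alongside the parent.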